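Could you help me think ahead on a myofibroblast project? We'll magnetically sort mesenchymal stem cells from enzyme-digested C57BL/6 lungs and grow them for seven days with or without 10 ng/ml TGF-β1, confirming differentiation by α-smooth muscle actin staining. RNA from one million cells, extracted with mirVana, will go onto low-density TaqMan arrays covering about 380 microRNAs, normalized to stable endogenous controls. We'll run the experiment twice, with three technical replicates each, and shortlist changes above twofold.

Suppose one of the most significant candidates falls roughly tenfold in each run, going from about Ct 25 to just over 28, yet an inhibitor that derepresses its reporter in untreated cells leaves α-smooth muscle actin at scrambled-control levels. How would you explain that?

Let's start with whether the fall is real. With about 380 assays, we should expect some to cross twofold by chance, and picking the best hits tends to exaggerate their size. But ours moves about 3.3 cycles, while technical scatter at Ct 25 to 28 is roughly a few tenths of a cycle. We are well clear of the erratic range near the detection limit, the normalizers are stable, and the shift appears in both runs. Screening noise could explain a marginal hit, but hardly this one.

Next, did the inhibitor do enough? Reporter derepression tells us that the microRNA is active in untreated cells and that the inhibitor reaches it. It doesn't guarantee the equivalent of a tenfold loss for seven days, so we would want the reporter still derepressed when we stain. Unless that effect is weak or fades early, failed inhibition is the less likely explanation.

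Now let's draw TGF-β1 with two arrows. One runs through Smad2/3, helped by MRTF and SRF, to α-smooth muscle actin transcription. The other runs to our microRNA. The array establishes that second arrow, but says nothing about a third from the microRNA to actin. Even if that link exists, releasing one brake may do little when the driving signal is absent.

So we most likely have a real decrease that is not sufficient to induce α-smooth muscle actin. It probably accompanies differentiation, although it could be permissive or control another part of the phenotype. To separate these, we restore the microRNA to near its original level with a mimic during TGF-β1 treatment, and try the inhibitor with a submaximal TGF-β1 dose, reading collagen and contraction as well as actin. If the mimic blunts differentiation or the inhibitor sensitizes the cells, we have a modulator. If neither does, we probably have a marker.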